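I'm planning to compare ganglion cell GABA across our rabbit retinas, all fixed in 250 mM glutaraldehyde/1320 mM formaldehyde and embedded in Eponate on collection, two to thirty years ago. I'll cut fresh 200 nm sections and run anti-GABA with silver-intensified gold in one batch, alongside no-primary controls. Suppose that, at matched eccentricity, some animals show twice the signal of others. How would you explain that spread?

My first thought is block age, since thirty years sounds long for a small molecule. But this GABA is no longer free. About 2.5% glutaraldehyde has coupled it covalently to protein, and that adduct, which the antibody recognises, sits in dry, cured epoxy. It has nowhere to diffuse, and fresh sections expose material protected inside the block. Storage would have to destroy half the epitopes to explain the spread, which I find very unlikely.

Could the staining do it? Silver intensification is sensitive to time and temperature, but a single batch largely equalises those. Antibodies label mainly the surface of etched resin sections, so modest thickness differences matter little. No-primary controls would reveal detection background large enough to contribute. I doubt these sources add up to twofold, provided the silver is not saturated.

That leaves what was in the cells at fixation. Rabbit ganglion cell classes range from essentially GABA-negative to moderately positive, with much of that signal attributed to gap junctions with GABAergic amacrine cells. Displaced amacrine cells in the same layer can be much brighter. Matching eccentricity helps, but a small sample with a different mix of cells could still shift an animal's mean substantially, so I would compare distributions and exclude displaced amacrine cells as far as size and morphology allow.

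I would read a twofold difference that persists among comparable cells as a real difference in GABA content at fixation, rather than decay in storage. Differences in amacrine GABA supply or coupling are plausible causes, perhaps reflecting light adaptation, anaesthesia or the interval before fixation, although staining alone cannot choose among them. Amacrine cells in the same sections would help: a parallel change suggests a retina-wide difference, while steady amacrine signal points towards the ganglion cells or their coupling. I would keep the old and new blocks in one comparison.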